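Cleaning a sample changes its composition whenever the material removed differs from the material kept. Two bench examples show how.

Mouse intestine cultured overnight sheds its villi, the tiny projections of its lining, into the medium. These can carry the whole detectable gene response to a stimulus. Pour off the medium and the tissue seems unresponsive, despite yielding plenty of RNA.

Likewise, spinning debris from worms ground without detergent removes membranes and their attached proteins. If a mutant loses a larger share to the pellet, it appears to contain less protein. In both cases, replication merely reproduces the selective loss.

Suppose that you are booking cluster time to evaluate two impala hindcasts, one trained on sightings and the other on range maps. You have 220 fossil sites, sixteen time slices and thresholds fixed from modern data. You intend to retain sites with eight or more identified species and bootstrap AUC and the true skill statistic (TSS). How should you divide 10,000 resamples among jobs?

Sites below your minimum correspond to the medium and the pellet, and no resampling of the survivors will reveal what they held. They can be concentrated in predicted-unsuitable areas, taking easy true negatives and missed presences with them. One large job could thus give narrow intervals for a geographically lopsided test. Unlike lost protein, however, these records are of doubtful quality, so simply restoring them doesn't give a true score.

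We advise treating the filter as a test of whether your model comparison holds. On evidence from one antelope, expect that specificity, TSS and AUC may decline as sensitivity and precision climb. Submit eight jobs of 1,250 resamples, one for each minimum from one to eight, omitting any with few presences or absences. Score both models on identical draws, and output counts and prevalence. Then report the difference between models within each job, and whether its sign persists across jobs.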